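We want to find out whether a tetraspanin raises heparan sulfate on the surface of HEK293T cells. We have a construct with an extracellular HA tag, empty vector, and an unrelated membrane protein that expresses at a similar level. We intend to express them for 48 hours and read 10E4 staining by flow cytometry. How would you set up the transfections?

People usually fear that overexpression will burden the secretory pathway, but your similarly expressed membrane protein controls for that.

The open issue is that your means of introducing the variable may engage the molecule you are counting. A tool's side effect cancels between groups only if it is equally large in each, and the variable under study may itself make it smaller.

With polyethylenimine (PEI), the side effect is loss of surface heparan sulfate as proteoglycans are taken in. Should your tetraspanin oppose this, it would read higher than both controls at matched doses, and you would mistake retention for gain. Ephrin-B1 probably produces this pattern, which is reason to check your protein without presuming the answer.

Transfect all three plasmids with Lipofectamine, leave a fourth well untreated, and collect them together without trypsin. Confirm that empty vector stains as strongly as the untreated well, and switch to electroporation or stable inducible expression if it falls short. Then look for tetraspanin staining above all three references in independent transfections. If you also use PEI, give it the same three plasmids and compare surface expression through the HA tag. An increase confined to PEI and heading back toward the untreated level points to protection, and should be reported as dependent on that reagent.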